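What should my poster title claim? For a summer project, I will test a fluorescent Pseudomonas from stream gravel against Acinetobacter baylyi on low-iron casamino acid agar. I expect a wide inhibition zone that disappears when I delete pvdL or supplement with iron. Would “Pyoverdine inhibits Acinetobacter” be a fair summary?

That title needs evidence from the molecule itself. Deletion and iron both turn off one pathway, and in P. putida W15Oct28 they eliminate antagonism for which pyoverdine alone is insufficient. Check your isolate by spotting purified pyoverdine, in the amount a colony makes, on your usual lawn, both separately and next to the mutant. Run solvent and iron-loaded spots too. Your title holds if pyoverdine alone matches the zone, and loss on iron loading points to sequestration. Short of that, use “Inhibition of Acinetobacter requires pvdL and low iron.”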